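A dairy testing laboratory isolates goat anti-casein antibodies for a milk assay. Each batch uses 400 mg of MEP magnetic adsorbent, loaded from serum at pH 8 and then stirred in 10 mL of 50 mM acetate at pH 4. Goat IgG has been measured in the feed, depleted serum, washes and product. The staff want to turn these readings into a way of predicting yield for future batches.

These readings arise as captured IgG distributes itself between adsorbent and a single portion of liquid. The captured amount B equals feed minus unbound minus wash. If E elutes, B − E stays behind.

Suppose the retained-to-dissolved ratio is proportional to adsorbent concentration c. Then (B − E)/E = Kc, which rearranges to f = E/B = 1/(1 + Kc).

Yield therefore depends on the buffer, through K, and on crowding, through c. Dilute acetate can leave most IgG behind in thick slurries, and extra acidity may barely help. Acetate strength is the main lever. For 0.5 M at pH 4 (0.08 M sodium acetate plus 0.42 M acetic acid, then adjusted), start with K = 0.017 mL/mg. This predicts roughly 60% release at the present 40 mg/mL, or 75% after doubling the volume.

That constant is a rabbit antibody estimate, and laboratories disagree on the effect, so fit your own. Mix loaded aliquots for ten minutes at 20 mg/mL in 0.05–1 M acetate and calculate K = (1/f − 1)/c for each. Because stronger buffers sacrifice purity, inspect albumin by SDS-PAGE and select the mildest one giving sufficient IgG.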